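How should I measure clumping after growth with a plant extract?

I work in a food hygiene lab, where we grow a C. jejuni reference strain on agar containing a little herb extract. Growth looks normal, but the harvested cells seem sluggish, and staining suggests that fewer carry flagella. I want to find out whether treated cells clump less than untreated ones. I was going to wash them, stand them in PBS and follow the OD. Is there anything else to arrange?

Give most of your attention to the liquid the cells stand in. You seem to have a partial loss of flagella, and C. jejuni in that state can agglutinate normally in PBS and even in plain Mueller-Hinton (MH) broth. MH broth containing 0.002% Tween-20, read at 24 hours, can reveal what both miss. The detergent might weaken adhesion enough for differences in rate to show, but that explanation is untested. The recipe also rests on limited work with mutants, so you need to check that it suits extract-treated cells.

Start with overnight growth from treated and solvent-only MH plates, plus an aflagellate control. Wash them all alike to limit extract carryover.

For each, fill three glass tubes with 5 mL of cells in MH broth at an OD600 of 1.0, and mix in 10 µL of 1% Tween-20 per tube. On this first attempt, also make detergent-free sets in PBS and broth.

Take 1 mL off the top immediately and measure it, blanking with the same liquid. Leave the other 4 mL undisturbed on the bench in air. At 24 hours, carefully measure another top 1 mL, and do so once more at 48 hours. Percent autoagglutination is 100 × (first OD − later OD) / first OD.

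Base your comparison on 24 hours. Untreated cells should settle, the aflagellate control should stay cloudy, and a partial defect should lie between them. A gap that disappears on the second day suggests slower clumping. If treated and untreated cells both clear within a day, sample extra tubes earlier.

Once you have chosen the conditions, keep them fixed for repeats with new cultures, and report all the liquids tested. Back up the result with electron microscope counts and swimming in 0.4% MH agar. Even with well-behaved controls, a negative result in one liquid does not show that the extract spares flagella.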